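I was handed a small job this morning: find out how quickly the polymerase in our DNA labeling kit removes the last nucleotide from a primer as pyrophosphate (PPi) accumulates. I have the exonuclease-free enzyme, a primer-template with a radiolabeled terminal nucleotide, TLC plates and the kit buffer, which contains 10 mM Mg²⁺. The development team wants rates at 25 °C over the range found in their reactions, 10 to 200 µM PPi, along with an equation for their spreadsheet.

A rushed answer could quote a maximum rate from data that never bend, so I will fit only what this range supports.

Does the mixing need special care? It would if I had to exceed roughly 5 mM PPi. There I would have to keep PPi and magnesium apart until the start and finish in the half minute or so before they precipitated. But my highest point is 200 µM, some 25 times lower. Even if every PPi bound two magnesium ions, it would take only 0.4 mM of my 10 mM. I can run the standard assay and read the rates at face value.

1. I will equilibrate the labeled DNA with excess enzyme in complete kit buffer at 25 °C.
2. I will start reactions by adding PPi to 10, 25, 50, 100, 150 or 200 µM. Each addition will also supply 20 µM of the matching unlabeled dNTP, to keep released label from going back in and the primer from shortening further.
3. I will use a trial run to choose sampling times covering about five half-lives, then quench aliquots in excess EDTA. A tube without PPi will give the background.
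4. I will separate dNTP from DNA by TLC and calculate the fraction of label released.
5. I will fit each background-subtracted time course to F = A(1 − exp(−kt)) and repeat the series independently.
6. I will plot k against PPi. If the plot is straight, I will report its slope, which estimates kmax/Kd,app. If it clearly curves, I will use k = kmax[PPi]/(Kd,app + [PPi]).

The team will get the equation, its uncertainty and a note that it applies from 10 to 200 µM under these conditions. Their question gives me no reason to push toward saturation.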